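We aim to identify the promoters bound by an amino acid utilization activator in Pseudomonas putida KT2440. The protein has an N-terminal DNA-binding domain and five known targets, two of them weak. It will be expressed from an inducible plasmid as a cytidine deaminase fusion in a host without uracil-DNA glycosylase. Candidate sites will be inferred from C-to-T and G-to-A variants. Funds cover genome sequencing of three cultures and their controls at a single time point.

**Rationale.** Harvest time will be chosen from measurements. The heritability of edits suggests that the longest induction should be the most sensitive, yet bulk editing can reach its maximum in about a day and then recede across targets. The probable cause, which has not been established, is that cells with costly edits are outgrown, taking their harmless edits with them.

**1. Construct.** A highly active deaminase will be attached through a short linker to the C terminus, away from the DNA-binding domain.

**2. Cultures.** Three independent cultures will be induced at an OD600 of about 1.0 and diluted fivefold into fresh inducer every 12 hours. Parent, empty-vector and deaminase-only controls will run alongside. Each passage allows about 2.3 generations, which limits competition without eliminating it.

**3. Time course.** Pellets will be frozen at 0, 12, 24, 36, 48 and 72 hours. All five known promoters will be Sanger sequenced and scored at their most edited base. We will not fit a curve that can only rise.

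**4. Harvest rule.** We will select the time with the highest mean editing, checking that the weak targets agree and breaking ties in favor of the earlier sample. If editing is still climbing at 72 hours, we will extend the series. If the traces are unusable, we will default to 24 hours. A shared late decline will not by itself count as construct failure.

**5. Variants.** The selected pellets will be sequenced to about 100-fold coverage. We will retain changes shared by all three cultures, remove those in any control, and flag sites that recur with unrelated regulators.

**6. Targets.** We will seek a motif within 100 bases on each side of promoter edits and test new candidates by gel shift.

**Limits.** Editing percentages will not be reported as affinities, and unedited promoters will not be declared unbound. The chosen time applies only to this construct, host and regime.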